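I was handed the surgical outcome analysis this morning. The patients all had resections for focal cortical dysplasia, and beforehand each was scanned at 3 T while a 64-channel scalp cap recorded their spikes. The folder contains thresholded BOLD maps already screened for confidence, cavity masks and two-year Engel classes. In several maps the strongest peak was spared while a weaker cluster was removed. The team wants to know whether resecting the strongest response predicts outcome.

Do those maps with a weaker cluster removed need setting aside? They would if the EEG had been intracranial. Implanted contacts attenuate signal within about 1.75 cm at 3 T, which may push the important activation down the ranking. In that setting I would predict failure only when no significant cluster was resected, and leave partial cases indeterminate.

But these spikes came from a scalp cap. There were no contacts in the brain to dim the focus, so I have no such reason to distrust the ranking. Pooling is a reasonable choice for scalp recordings, and withholding those maps would waste information.

I'll do the usual analysis. Maps count as concordant if the top peak is in the cavity, or within 2 cm with its cluster overlapping. A wholly spared top cluster counts as discordant, whatever happened to weaker ones. I'll run Fisher's exact test against Engel I–II versus III–IV. Results vary between labs, so I'll check our own predictive values and their intervals before anyone applies them to a patient.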